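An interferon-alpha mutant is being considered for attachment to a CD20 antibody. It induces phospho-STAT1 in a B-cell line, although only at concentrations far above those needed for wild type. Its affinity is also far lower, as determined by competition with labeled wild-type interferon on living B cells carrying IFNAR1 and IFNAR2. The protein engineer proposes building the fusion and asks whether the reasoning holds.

Start with what the competition assay reports. At concentration C, a ligand with apparent dissociation constant K occupies roughly C/(C + K) of its cellular sites. Displacing the tracer requires occupying those sites, so weak competition implies a large K and little capture at low C.

An antibody supplies capture through a different surface molecule and raises the local cytokine concentration. This can help when capture is deficient and the ability to signal survives. It may add little when a mutant fails against one isolated chain yet remains attached to cells through the other.

Here K was obtained on living cells with both chains. A mutant that still occupied the capturing chain well would have competed well, and this one did not. Its phospho-STAT1 response also shows that signaling survives. The engineer's reading is therefore sound, and construction should proceed.

The size of the gain does not follow from K alone, since geometry and antigen density also matter. Obtain it in the usual way, as EC50(irrelevant-antibody fusion) / EC50(CD20 fusion), with CD20-negative cells as the specificity control.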